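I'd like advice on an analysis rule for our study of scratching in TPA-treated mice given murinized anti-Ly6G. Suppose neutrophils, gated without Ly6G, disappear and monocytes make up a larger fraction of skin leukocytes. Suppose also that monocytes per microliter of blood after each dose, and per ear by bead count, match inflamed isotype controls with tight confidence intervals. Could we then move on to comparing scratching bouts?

Yes. This antibody does raise blood monocyte numbers in the TPA model, and a numerical gain in blood or skin would call for a repeat with rat 1A8. In the case you describe, however, precise counts match controls at both sites. The larger fraction is simple arithmetic: the same number of monocytes is being divided by a smaller leukocyte total. Present the absolute counts beside the percentages, keep your regimen, and compare scratching between the groups as intended.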